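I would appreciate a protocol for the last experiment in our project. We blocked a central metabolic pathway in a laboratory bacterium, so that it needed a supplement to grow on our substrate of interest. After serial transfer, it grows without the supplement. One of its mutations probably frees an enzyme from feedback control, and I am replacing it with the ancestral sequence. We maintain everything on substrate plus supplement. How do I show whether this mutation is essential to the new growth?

Your most important decision is what the cells grow on before the assay. Your maintenance medium lets the revertant grow, but it can also favor any cell that regains better use of the substrate. Feedback control can be lost in many ways, so such suppressors may arise readily. They survive washing and can make an essential mutation appear dispensable.

1. Keep the supplement, but replace the test substrate with one that enters the same side of the block by a different route. For enolase-deficient E. coli tested on glycerol, that means M9 with xylose and 40 mM succinate. Xylose at 5 to 10 mM is an unoptimized starting point.
2. Check the substitute. This approach rests on limited evidence, and a replacement that also rewards the bypass may fail. Compare candidates in parallel, and keep the one that supports both strains, preserves the parent's phenotype, and gives the least escape.
3. Leave the test substrate out of recovery plates and stock cultures, and passage as little as possible. Streak frozen stocks to single colonies.
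4. Start about eight precultures, each from its own verified colony, because wells filled from one culture share its suppressors. Grow the evolved parent in the same medium.
5. Wash three times in carbon-free minimal medium, spinning at 6,000 × g for three minutes.
6. Inoculate at OD600 0.01 into medium with the test substrate alone, for example 20 mM glycerol. Include supplemented wells to show that the cells are alive.
7. Record growth for at least five days. Plot every culture separately, since a mean conceals escapes.
8. Sequence the complete restored gene from any revertant culture that grows unsupplemented, because a suppressor may lie at a new position. If the gene is unchanged, retest isolates and sequence their genomes.

If the parent grows consistently and viable revertants do not, the mutation is probably necessary. Scattered lags and rates point to suppressors. Uniform growth with no new mutations suggests that the strain can do without it.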